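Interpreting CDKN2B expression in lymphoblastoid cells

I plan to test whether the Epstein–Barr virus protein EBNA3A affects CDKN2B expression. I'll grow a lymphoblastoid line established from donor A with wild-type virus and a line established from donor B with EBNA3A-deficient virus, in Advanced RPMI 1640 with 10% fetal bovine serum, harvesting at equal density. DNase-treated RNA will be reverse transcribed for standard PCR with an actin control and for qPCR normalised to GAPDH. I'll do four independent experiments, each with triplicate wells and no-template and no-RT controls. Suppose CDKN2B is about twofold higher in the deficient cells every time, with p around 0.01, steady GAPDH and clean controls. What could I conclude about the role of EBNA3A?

Working back from your final number, the measurement looks sound. DNase and clean no-RT controls exclude appreciable genomic signal, while steady GAPDH makes a general difference in RNA recovery or reverse transcription unlikely. The twofold difference was therefore probably present in the cells.

The trouble comes at the source, because every deficient transcript comes from donor B and every wild-type transcript from donor A. Each line carries its own inherited regulatory variants, and establishing it selects some B-cell clones while leaving others behind, with their own methylation patterns and growth rates. These influences need to shift CDKN2B by only one PCR cycle to explain your result, which is well within ordinary variation between lymphoblastoid lines. Four experiments resample the same two lines, so p around 0.01 shows that their difference is reproducible without identifying its cause.

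You could conclude that this deficient line expresses about twice as much CDKN2B as this wild-type line. That is compatible with repression by EBNA3A, but you could easily see it if EBNA3A had no effect. To attribute it, compare wild-type and deficient lines made from each of several donors, or restore EBNA3A in the donor B line and test whether CDKN2B falls relative to an empty-vector control.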